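The chaperone BRICHOS can stop certain amyloid clusters from making vesicles leak. Because it blocks cluster formation on fibrils, those clusters appear to originate there. Yet they arise mainly from free protein, and BRICHOS neutralises them after they form.

In neuronal dendrites, T-type channel blockers lower the calcium signal, but they also shrink the voltage spike that opens other channels. The missing calcium therefore probably overstates what T-type channels carry. In both cases, subtraction files two actions of a reagent under one name.

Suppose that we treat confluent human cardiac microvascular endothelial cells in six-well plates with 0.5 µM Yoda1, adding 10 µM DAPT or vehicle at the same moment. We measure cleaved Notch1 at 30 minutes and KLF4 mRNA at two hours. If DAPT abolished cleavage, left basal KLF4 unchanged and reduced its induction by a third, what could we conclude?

This is another subtraction with a single blocker, so any second action on the response will be counted with the first. Notch corresponds to the fibril route or the T-type channel. Calcium entry, like the spike, drives several outputs, and reducing it would exaggerate Notch's role. Neither abolished cleavage nor steady basal expression excludes that.

Here DAPT reduces Yoda1-evoked calcium entry by about 30%, so the result would not establish a role for Notch or γ-secretase. Resolve it as follows.

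1. Load parallel wells with 2 µM fura-2-AM for one hour and wash for 30 minutes.
2. Record a 60-second baseline, then add Yoda1 with DAPT or vehicle. Compare integrated responses after subtracting matching controls without Yoda1.
3. Repeat all measurements with the ADAM10 inhibitor GI254023X at 5 µM, which suppresses Notch1 cleavage without detectably changing entry.
4. Infer pathway dependence only if this treatment also reduces induction.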